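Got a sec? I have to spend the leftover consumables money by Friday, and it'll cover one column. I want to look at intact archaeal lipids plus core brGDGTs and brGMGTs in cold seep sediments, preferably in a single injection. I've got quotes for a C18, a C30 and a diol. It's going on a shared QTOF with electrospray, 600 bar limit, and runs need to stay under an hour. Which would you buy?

I'd buy the C18. It is the best established of the three for getting intact archaeal lipids and core tetraethers in one electrospray run. Go for 2.1 × 150 mm with roughly 2.6 µm core-shell particles, rated to at least 60 °C, since sub-2 µm packing can approach your pressure limit with isopropanol. Add a guard if the money stretches.

I'd start with 85:15 methanol and water as A and 50:50 methanol and isopropanol as B, both with 0.04% formic acid and 0.1% aqueous ammonia. Try 0.3 mL/min at 55 to 60 °C, reaching about 60% B in five minutes and 100% by 35, then hold for ten and re-equilibrate for ten. Inject 2 to 5 µL in 9:1 methanol and dichloromethane, and adjust the gradient using a pooled extract. Scan in positive mode to at least m/z 2000, looking for protonated, ammonium and sodium ions.

The main catch is that brGMGTs share exact masses with brGDGTs containing one ring, such as brGDGT-Ib at m/z 1020. Assign them by MS/MS and a previously characterised extract, because accurate mass won't distinguish them. Although isoprenoid GMGTs elute before their GDGTs on C18, look for brGMGT-Ia just after brGDGT-Ia, possibly as a double peak, and confirm its position on your gradient. You also shouldn't count on resolving 5-methyl and 6-methyl brGDGTs, and response varies considerably with headgroup, so abundances are semiquantitative without matching standards.

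The diol would be better if separation by headgroup were your priority, but core lipids elute near the front under the usual intact lipid conditions. The C30 is worth considering if particular isomers defeat the C18, though its strong retention means more development to stay under an hour. If you need indices such as MBT′5Me, plan a separate normal-phase APCI run on silica.

As the instrument is shared, flush out the previous user's solvents and run a blank first. Keep extracts away from acid hydrolysis and alumina cleanup, either of which would cost you the intact lipids.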